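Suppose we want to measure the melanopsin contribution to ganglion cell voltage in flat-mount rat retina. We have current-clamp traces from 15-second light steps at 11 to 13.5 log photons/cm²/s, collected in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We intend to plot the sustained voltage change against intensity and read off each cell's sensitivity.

Define ΔV as the lower voltage envelope over the step's last five seconds, minus baseline. With ON transmission blocked, small signals sum approximately:

ΔV ≈ M − fD.

Here M is melanopsin depolarization, D is the OFF-pathway depolarization that light normally withdraws, and f is the fraction escaping blockade.

Reading ΔV as M assumes that f is zero. However, 40 μM DNQX may incompletely block the GluK1 kainate receptors linking cones to OFF bipolar cells. Below about 12 log photons/cm²/s, M is negligible, so the cell hyperpolarizes and may burst when darkness restores excitation. In brighter light, M is underestimated.

The remedy is to drive f toward zero with the GluK1 antagonist ACET (1 μM) and repeat the steps:

M ≈ ΔV(after), and fD ≈ ΔV(after) − ΔV(before).

Plot ΔV(after) against intensity.

This reasoning rests on one mouse cell type, with mixed results across labs, so measure fD in rat yourself. Include time-matched recordings without ACET to exclude slow wash-in, and use voltage, since population spikes may conceal fD.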